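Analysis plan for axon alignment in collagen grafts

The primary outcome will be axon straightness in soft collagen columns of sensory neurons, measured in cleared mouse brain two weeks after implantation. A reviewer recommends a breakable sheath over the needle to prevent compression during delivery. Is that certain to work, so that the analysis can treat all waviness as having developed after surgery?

No. In rat brain, open needles occasionally compress agarose grafts, while sheathed grafts show no visible compaction, on limited histology lacking a direct comparison. Protection for collagen in mice is unsettled, and we will assume compression is possible.

All grafts will descend under a sealed, pre-slit sheath, pulled open at depth and withdrawn with the needle over a fixed plunger. We expect distinct, uncompacted zones. Should compression appear, we will image spare grafts before loading and after release into medium, and correct those steps if they add compression, before attributing waviness to biology.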